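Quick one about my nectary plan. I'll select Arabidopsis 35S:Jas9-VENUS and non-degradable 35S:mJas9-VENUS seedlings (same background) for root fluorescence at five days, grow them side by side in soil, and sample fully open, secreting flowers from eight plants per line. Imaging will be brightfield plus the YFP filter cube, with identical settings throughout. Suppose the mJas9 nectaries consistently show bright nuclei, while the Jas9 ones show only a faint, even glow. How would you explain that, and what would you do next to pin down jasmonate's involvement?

Jas9-VENUS is a nuclear reporter that disappears when jasmonate is perceived. JA-Ile promotes binding of its Jas motif to COI1, which sends the fusion protein for proteasomal degradation. The mutated motif in mJas9 escapes this, so that line shows where the reporter can accumulate when jasmonate cannot remove it.

Floral tissue also has some fluorescence of its own through a YFP cube, so could that be what you see in the control? It would have to be concentrated in nuclei and occur in only one of two lines sharing a background, growth conditions, flower stage and imaging settings. Autofluorescence from walls and plastids doesn't behave that way. It may well account for the faint, even glow in Jas9, but that would only mean even less reporter remains there.

So the bright mJas9 nuclei are VENUS, showing that 35S is active and the fluorophore is visible in nectaries. The likeliest explanation for their absence in Jas9 is that jasmonate signalling is active in secreting nectaries and is degrading the sensor. Your root selection supports this by establishing that the Jas9 plants carried a working reporter.

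To pin it on jasmonate, I'd cross the same Jas9 insertion into a biosynthesis mutant such as aos and into coi1-1, comparing stage-matched flowers with those of wild-type siblings. Nuclear fluorescence should return in both mutants. Methyl jasmonate should then clear it from aos nectaries, probably within an hour or so, while leaving it in coi1-1 and in your mJas9 line. Both mutants are male sterile, so maintain coi1-1 through heterozygotes and spray aos buds with methyl jasmonate for seed.

While the crosses grow, image a series from closed buds to open flowers to see when the Jas9 nuclei fade. Scoring nectar in the mutants, with and without treatment, would then connect that signalling to secretion.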